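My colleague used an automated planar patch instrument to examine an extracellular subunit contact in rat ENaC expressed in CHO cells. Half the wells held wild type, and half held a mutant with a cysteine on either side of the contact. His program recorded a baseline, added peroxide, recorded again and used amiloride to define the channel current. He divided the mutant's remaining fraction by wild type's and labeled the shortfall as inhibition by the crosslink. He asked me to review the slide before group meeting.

The slide may overstate the link's effect by including current that would have been lost with only one cysteine present. Peroxide can strongly inhibit through an unpaired thiol in a way DTT cannot undo. Adding more wells of the same two constructs would only make that biased number more precise.

The rerun needs both single mutants and a brief copper treatment, which can form the link without depressing the controls. He should distribute all four constructs across three sets of fresh wells.

The first set receives 10 mM DTT for two to five minutes. A response peculiar to the double mutant suggests spontaneous bonds, in which case reduction and washing should precede oxidation.

The second receives 1 µM copper sulfate for about 40 seconds, a wash, and 10 mM DTT for one minute, with readings after each. He should test wild type first, as copper sensitivity depends on species and this dose reportedly inhibits human ENaC. Linking should alter only the double mutant, hold through the wash and reverse in DTT.

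The third receives 0.045% peroxide for three minutes, one minute of washing and two of DTT. A single mutant that falls further than wild type and stays down exposes the side reaction.

For every well, he should export R, the amiloride-sensitive current after treatment divided by baseline. From the construct averages he then calculates R_expected = R_single1 × R_single2 / R_wildtype and inhibition = 1 − R_double/R_expected. The slide should show the reagent with the least disturbed controls, and peroxide remains acceptable if the singles behave like wild type. The formula assumes independence although the reactions compete, so any large correction deserves comparison with the other reagent.

His caption should specify whole-cell current, because inhibition per channel also depends on the fractions linked before and after. DTT reversal does not prove a disulfide, since DTT also strips bridging copper. Finally, these copper settings derive from a single pair, so the control wells must establish that they suit this contact.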